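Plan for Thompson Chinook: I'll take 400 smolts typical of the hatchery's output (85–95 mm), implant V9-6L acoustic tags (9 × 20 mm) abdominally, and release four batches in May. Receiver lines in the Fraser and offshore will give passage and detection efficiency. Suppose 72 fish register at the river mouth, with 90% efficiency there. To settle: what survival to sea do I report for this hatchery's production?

Correcting 72 detections for 90% efficiency gives 80 arrivals, or 20% of the 400 released. Extending that figure to hatchery production requires tagged fish to survive like untagged ones.

The main threat to that assumption is tag burden. An 85–95 mm Chinook weighs roughly 6–10 g, while a V9-6L weighs about 3 g in air. The tag is therefore roughly 30–50% of body mass, whereas even permissive limits are around 5–10%. It also spans over a fifth of the fish's length and would crowd the body cavity. Failed wound closure, tag expulsion, impaired swimming and death are likely, and all would register as migration losses. The efficiency correction only accounts for tags that pass unheard, and all four batches would share the bias.

No production-wide survival figure can be reported from this design. The 20% is apparent survival to the river mouth of severely burdened fish. Untagged survival is probably higher, by an amount these data cannot establish. The plan should switch to tags of roughly 0.2–0.4 g, such as JSATS, with compatible receivers and a held group to check mortality and retention. Keeping the V9 would require fish of roughly 140 mm or more, which would not represent this hatchery's output.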